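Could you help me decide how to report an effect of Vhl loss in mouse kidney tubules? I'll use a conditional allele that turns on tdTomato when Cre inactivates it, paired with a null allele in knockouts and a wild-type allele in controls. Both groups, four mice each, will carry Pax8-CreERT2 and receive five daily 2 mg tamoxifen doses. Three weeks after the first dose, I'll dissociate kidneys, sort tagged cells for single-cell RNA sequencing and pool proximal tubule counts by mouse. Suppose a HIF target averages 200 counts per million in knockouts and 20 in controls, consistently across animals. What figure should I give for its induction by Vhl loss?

Your readout is the transcript's share of the RNA captured from tagged proximal tubule cells, so I would first ask what the tag guarantees. In many designs, a separate reporter marks cells that have escaped deletion, diluting the effect. Here tdTomato reports inactivation of the conditional allele itself, and the other knockout allele is already null. Tagged knockout cells should therefore lack Vhl, and three weeks is ample for residual protein to decay.

Tagged controls retain one working copy. If that partly activated HIF, you would understate the induction relative to wild type. One copy generally suffices to keep HIF degraded, so any shift should be small, although the comparator belongs in your description.

The transcript could also respond to hypoxia or stress during dissociation, or be inflated in controls by ambient RNA. Both groups share the tamoxifen, Cre and handling, so if Vhl loss did nothing you would expect similar counts, not 200 against 20. A raised baseline could compress the ratio, but it would need to contribute about 10 of the control's 20 counts per million to hide a further twofold. A brief digest is unlikely to do that for a typical HIF target, and nothing here suggests that much background.

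I would report about tenfold induction, or a log2 fold change of about 3.3, in tagged Vhl-null versus tagged heterozygous proximal tubule cells three weeks after starting tamoxifen. Give both means and the confidence interval from the four mice per group. No correction for recombination efficiency is needed.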